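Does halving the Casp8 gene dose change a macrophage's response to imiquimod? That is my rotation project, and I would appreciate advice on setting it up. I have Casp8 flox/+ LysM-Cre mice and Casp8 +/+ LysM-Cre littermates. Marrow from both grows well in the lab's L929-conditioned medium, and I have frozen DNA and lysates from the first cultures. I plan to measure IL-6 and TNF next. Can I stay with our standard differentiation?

Yes, your standard differentiation suits this question. Trouble arises when a progenitor can lose all its caspase-8 early. In flox/null LysM-Cre marrow, a single excision does that, which may eliminate deleted cells and let unrecombined ones take over. For a complete knockout, the approach to try is flox/flox LysM-Cre marrow with 100 ng/mL recombinant M-CSF in place of L929 medium, and no necroptosis rescue. Labs have had uneven success with it, so test yield and deletion if your project goes that way.

Your mice are flox/+, however. Cre cannot remove the wild-type allele, and one copy supports myeloid development, so recombined progenitors should survive normally.

Differentiate both groups side by side in one lot of conditioned medium, and replate at equal density on day 6. On day 7, add 5 µg/mL imiquimod or vehicle, then collect supernatants at 3, 6 and 12 hours. Use your frozen material to confirm excision and quantify caspase-8, since one allele need not give exactly half the protein. Compare cytokines between genotypes, counting mice as the replicates.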